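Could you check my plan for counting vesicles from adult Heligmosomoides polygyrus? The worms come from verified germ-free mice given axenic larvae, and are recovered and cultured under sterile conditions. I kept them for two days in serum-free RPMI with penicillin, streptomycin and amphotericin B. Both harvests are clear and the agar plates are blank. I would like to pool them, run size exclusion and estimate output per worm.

Go ahead as planned. Worms from an ordinary gut can bring along mycoplasma, which survives those drugs, goes unseen on agar and gets counted with vesicles. Such cultures call for ciprofloxacin and specific testing of every harvest. Your larvae were axenic and their hosts germ-free, so that source is absent and you have no reason to change antibiotics.

Pool the harvests, clear the debris, concentrate and run the column. Process worm-free medium identically and subtract its count. Divide the remaining total by worm number and by two days, and report particles per worm per day.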